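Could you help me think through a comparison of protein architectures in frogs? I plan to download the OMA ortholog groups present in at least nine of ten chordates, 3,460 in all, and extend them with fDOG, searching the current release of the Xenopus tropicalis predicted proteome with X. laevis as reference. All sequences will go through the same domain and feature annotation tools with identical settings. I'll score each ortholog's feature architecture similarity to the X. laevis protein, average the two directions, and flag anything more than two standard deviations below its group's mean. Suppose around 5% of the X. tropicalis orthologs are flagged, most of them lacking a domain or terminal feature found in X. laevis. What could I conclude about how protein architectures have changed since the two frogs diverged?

Identical annotation settings ensure that the sequences are treated alike, but the sequences themselves are gene predictions. A missed exon, wrong start codon or gene split across an assembly gap removes exactly what you describe: a domain or terminal feature.

Could such errors be common enough to matter? Your 5% is roughly 170 proteins, and faulty models in just a few percent of genes, quite plausible for a frog proteome, would supply most of them. Real architecture changes should be uncommon in such conserved genes between two Xenopus species, so your filter enriches for errors. The excess of losses also fits truncated X. tropicalis models.

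Align each flagged X. laevis protein to the X. tropicalis genome with miniprot, looking for the missing exons. Then check RNA-seq support, isoform choice and an independent annotation, and use outgroups to distinguish losses from gains.

Until then, you can conclude that most architectures are conserved, but not that 5% have changed. Many of the flagged cases, probably most, will be gene-model artefacts.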